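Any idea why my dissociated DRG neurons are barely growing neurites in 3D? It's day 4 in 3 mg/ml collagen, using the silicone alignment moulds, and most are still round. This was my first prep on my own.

My first suspect is damage during dissociation, since healthy DRG neurons usually sprout within two days. Your collagen may also be slowing them, as 3 mg/ml is fairly dense.

Run a live/dead stain now. If most are dead, keep the dissection short and cold, check digestion times, and triturate gently with a fire-polished pipette, avoiding bubbles. Neutralise the collagen before adding cells. If they're alive, try 1 to 1.5 mg/ml with laminin and fresh NGF at about 50 ng/ml, which is essential for embryonic DRG cultures.

Next time, put some cells on polylysine and laminin, and some in an unstretched gel. Failure everywhere points to the prep or medium, failure in both gels to the collagen, and failure only in aligned gels to the stretch. In that case, release while the collagen is partly liquid, after about five minutes at room temperature. Releasing a set gel can kill embedded neurons over several days, though DRG neurons may be hardier.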